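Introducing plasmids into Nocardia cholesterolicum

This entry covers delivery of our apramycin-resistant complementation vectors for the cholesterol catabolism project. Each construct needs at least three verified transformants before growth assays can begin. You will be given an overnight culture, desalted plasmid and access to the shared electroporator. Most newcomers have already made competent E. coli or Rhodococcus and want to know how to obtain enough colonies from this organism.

**Wash this organism at room temperature.** The familiar habit of keeping everything ice-cold can make it clump badly and leave you with almost no transformants.

1. Set deionized water and 10% glycerol on the bench the evening before, so that neither is cold when needed.
2. Dilute 1 mL of starter into 100 mL of brain heart infusion containing 1% glycine and 0.25% Tween 80. Glycine weakens the wall, and Tween aids dispersal. Incubate at 30 °C and 200 rpm to about OD600 1.2.
3. Centrifuge directly (2,400 × g, 10 minutes, 15 °C). Icing the flask would introduce the chill you are avoiding.
4. Wash three times with the water and once with the glycerol, pelleting for 10 minutes at 2,400 × g. A convenient volume is 50 mL. Examine every resuspension, because lasting clumps probably exclude DNA and receive the pulse unevenly.
5. Suspend in 0.75 mL of 10% glycerol and transfer to ice. Continue immediately, since we cannot vouch for frozen stocks.
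6. Electroporate 40 µL with 5–6 µg of plasmid (1 mm cuvette, 1.25 kV, 25 µF, 100 Ω). These values are workable but have not been optimized. Include a DNA-free aliquot, which must yield no colonies.
7. Incubate with 400 µL of brain heart infusion for two hours at 30 °C to let resistance develop. Select on 50 µg/mL apramycin, allowing three to five days for a modest crop.
8. Confirm by PCR. Retest negative colonies, as crude templates sometimes fail.

Neither the size of the benefit nor its mechanism is firmly established. If you see clumps and low yields, investigate wash temperature ahead of pulse settings. Process halves of one culture cold and at room temperature, with equal final density and time on ice. Compare wet mounts and colonies per microgram, divided by the fraction plated, across independent cultures.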